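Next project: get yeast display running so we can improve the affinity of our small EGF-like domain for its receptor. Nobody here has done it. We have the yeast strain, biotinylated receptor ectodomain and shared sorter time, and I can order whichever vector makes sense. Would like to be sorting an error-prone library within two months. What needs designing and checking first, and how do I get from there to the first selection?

First establish that your wild-type domain displays and binds, since disulfide folding is the main risk. Assuming your strain is EBY100, order pCTCON2, plus a vector with the opposite Aga2p orientation in case the domain needs a free N terminus. Check for glycosylation sites near the binding face.

In weeks 1 to 3, clone both, grow in SD-CAA at 30 °C, and induce in SG-CAA at 20 °C for about 24 hours. Stain for the display tag and titrate receptor from roughly 1 nM to 1 µM, with uninduced and streptavidin-only controls. Include calcium if either partner needs it. If binding is undetectable, try receptor preloaded on streptavidin for avidity.

In weeks 4 and 5, run error-prone PCR, aiming for one to three amino acid changes. Short genes often need repeated rounds or nucleotide analogs. Electroporate insert and cut vector with 40 to 50 bp overlaps, aiming for at least ten million transformants. Practice this beforehand, as it usually limits library size. Plate dilutions, sequence 20 clones and freeze stocks.

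In weeks 6 to 8, enrich tenfold library coverage on receptor-coated magnetic beads, then sort with receptor near the wild-type Kd. Collect the top 1% by binding relative to display, so that you select for affinity over expression.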